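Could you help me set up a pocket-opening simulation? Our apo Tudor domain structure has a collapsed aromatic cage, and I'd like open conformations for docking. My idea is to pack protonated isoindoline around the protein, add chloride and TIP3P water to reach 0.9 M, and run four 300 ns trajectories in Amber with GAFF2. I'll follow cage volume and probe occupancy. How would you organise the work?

Establish that the probe mixes before you spend time on those four trajectories. It is tempting to assume that cations will push each other apart, but protonated isoindoline near 1 M with this force field fails to mix evenly when it starts as a layer around the protein. Your cage could then experience something quite different from 0.9 M. Ring stacking is the probable cause, although the layer may just be slow to disperse, and the two need different remedies.

1. Build a small box without protein. Scatter unmodified probes and chloride at random at 0.9 M, and simulate for about 20 ns.

2. After equilibration, calculate the radial distribution function between ring centres, the cluster sizes and the angles between neighbouring rings. Lasting clusters of parallel rings support stacking. Jumbled ones suggest other association.

3. If the solution stays mixed, keep the parameters and build the protein system with the probes scattered throughout the water.

4. If either sort of cluster persists, first try a repulsive Lennard-Jones dummy atom at the centre of the aromatic ring, with Rmin = 12 Å and ε = 0.0001 kcal/mol. Amber expects Rmin/2, so enter 6 Å. Give it no charge and zero its interactions with all other atom types.

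5. Rerun the small box with that single change. Isoindoline carrying this dummy distributes evenly, and the matched pair will tell you whether the dummy makes the difference in your setup.

6. Whichever model you take forward, inspect the bulk water again with the protein present, since a small, short run can miss clustering. Several probes gathered in the cage do not by themselves indicate poor mixing.

7. Check cage opening in a pilot run. The modified probe still opens Tudor cages, but its repulsion could prevent several copies from sharing yours.

Once the bulk is even and the pilot shows probes entering the cage, launch the four production runs.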